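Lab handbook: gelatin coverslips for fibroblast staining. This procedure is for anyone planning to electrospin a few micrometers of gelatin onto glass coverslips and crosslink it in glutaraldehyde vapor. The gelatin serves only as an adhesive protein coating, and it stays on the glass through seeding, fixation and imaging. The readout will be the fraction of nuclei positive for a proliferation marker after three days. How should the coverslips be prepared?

1. Crosslink the gelatin directly on the glass, in a closed chamber in a fume hood, using your usual vapor exposure. Untreated gelatin would dissolve in warm medium.

2. Add no backing layer. Extra care is needed when a thin mat must stay fibrous and be mounted unsupported, because humid vapor can fuse fibers and bare mats can tear. In that situation, a thick, soluble layer of polyvinylpyrrolidone fibers is the first thing to try if bare mats fail. Here the glass carries the gelatin throughout, and a fused coating still supplies adhesive protein. A soluble layer underneath could also release the coating from the glass.

3. Quench residual aldehyde, which can harm cells. One option is four hours in 2 M glycine, followed by two washes in buffered saline and a soak in medium.

4. Keep a spare coverslip in warm medium for three days to confirm that the coating lasts as long as the assay.

5. Seed the fibroblasts on the plain gelatin-coated glass and stain as usual.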